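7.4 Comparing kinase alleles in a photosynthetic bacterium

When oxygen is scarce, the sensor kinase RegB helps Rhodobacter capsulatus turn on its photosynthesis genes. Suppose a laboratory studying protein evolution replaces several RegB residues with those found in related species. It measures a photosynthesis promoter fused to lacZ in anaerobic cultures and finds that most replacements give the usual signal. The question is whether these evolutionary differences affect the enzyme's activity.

A full signal shows only that enough activity remains, and enough may be very little. Neither immunoblotting nor repetition settles the matter, so assay autophosphorylation directly. Incubate equal amounts of purified variants, wild type and a phosphoacceptor histidine-to-alanine control with [γ-32P]ATP, in at least three runs. From gels of early, linear time points, plot background-corrected label per protein. Divide each slope by that of wild type. A ratio convincingly below both wild-type scatter and a chosen cutoff, such as 0.5, identifies a replacement that matters even when the culture looks normal.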